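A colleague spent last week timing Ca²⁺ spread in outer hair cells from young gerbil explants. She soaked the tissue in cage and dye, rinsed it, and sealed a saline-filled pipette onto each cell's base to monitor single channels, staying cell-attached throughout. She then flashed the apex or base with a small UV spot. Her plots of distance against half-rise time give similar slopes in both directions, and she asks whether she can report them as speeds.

These movies arise as Ca²⁺ freed at the spot moves along the cell, binding to dye, native buffers, and remaining cage. Anything that changes those buffers can change the timing. A whole-cell pipette does so by washing out cytoplasm and continually supplying unphotolyzed cage, probably creating a sink. Speeds obtained that way can be too low and falsely asymmetric, and they need repeating in intact cells.

Her recordings stayed cell-attached. The membrane under the tip was unbroken, and the pipette held no cage, so it could neither remove buffers nor supply chelator. She can use the movies she has and finish the ordinary analysis.

1. She should average the preflash frames to obtain F₀ for every pixel, then calculate (F − F₀)/F₀.
2. She should display that signal against time and position along the cell's long axis.
3. She should inspect the response shapes. Plateaus that last longer in bigger responses suggest a saturated indicator and call for weaker flashes. The spatial maximum should remain at the spot if spread is passive, whereas a later maximum elsewhere suggests stores are contributing.
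4. At each position, she should find when the signal reaches half its local peak. The slope of distance against those times is the speed estimate, just as she calculated.
5. She should compare apical and basal flashes from the same loading batch with similar response sizes, because loading from the bath leaves internal concentrations unknown.

If the traces pass those routine checks, she can report the slopes with their uncertainty. The write-up should note that cage and dye add some buffering, and that similar slopes do not exclude a small directional difference. The presence of her pipette gives no reason to repeat the experiment.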